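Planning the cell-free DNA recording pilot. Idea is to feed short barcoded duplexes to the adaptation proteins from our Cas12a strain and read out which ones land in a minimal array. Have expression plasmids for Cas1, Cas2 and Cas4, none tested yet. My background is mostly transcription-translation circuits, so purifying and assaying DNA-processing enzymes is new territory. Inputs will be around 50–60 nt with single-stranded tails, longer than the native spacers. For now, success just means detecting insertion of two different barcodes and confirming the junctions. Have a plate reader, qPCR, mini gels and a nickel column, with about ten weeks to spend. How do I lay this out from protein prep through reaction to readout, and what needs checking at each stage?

Get Cas1 and Cas2 integrating a native-length duplex first, then bring in your longer inputs, letting Cas4 trim them alone. With separately purified proteins from Cas12a systems, Cas1 can block Cas4, so mixing all three may give no insertion.

1. In weeks 1 to 3, express each His-tagged protein overnight at 18 °C, check solubility, nickel-purify and desalt. Use a SUMO or MBP fusion if insoluble. Give Cas4 iron during expression and reductant afterwards, and look for a yellow-brown colour. Incubate each prep with DNA to check for contaminating nucleases.
2. In weeks 4 and 5, try 1 µM Cas1, 5 to 10 µM Cas2, 100 nM pre-trimmed duplex and 5 nM supercoiled leader-repeat plasmid for an hour at 30 °C. Use HEPES pH 7.5, 1 mM DTT, 25 to 100 mM salt and 10 mM magnesium.
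3. Clean up and detect both junctions by qPCR, pairing barcode and plasmid primers in both orientations. Include no-protein controls, because leftover oligos can create false products.
4. In weeks 6 to 8, use the long inputs, with the PAM complement in the 3′ tails and the barcode central so it survives trimming. Give them about 5 µM Cas4 for 30 minutes at 18 °C, then add Cas1, Cas2 and plasmid. Check trimming on a urea mini gel, titrating Cas4 to avoid destroying them. Strains may differ, so run an all-at-once tube too.
5. Finally, test the barcodes separately and mixed, then clone and Sanger-sequence the junctions.

Junction PCR also detects half-sites, so confirm complete insertion by transforming and sequencing expanded arrays. If trimming stalls, co-express and co-purify all three proteins, or use pre-trimmed barcodes, which still meet your goal.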